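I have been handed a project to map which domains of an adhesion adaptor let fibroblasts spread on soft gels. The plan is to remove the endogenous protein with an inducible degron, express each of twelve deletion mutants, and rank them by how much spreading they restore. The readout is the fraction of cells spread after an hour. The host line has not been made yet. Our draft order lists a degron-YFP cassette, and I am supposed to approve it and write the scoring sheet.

The usual approach is to knock in degron-YFP, sort bright cells and treat vehicle as full function, but the fusion may already be partly defective. I would score rescue as (R − I)/(V − I), where V is spreading with vehicle, I with inducer, and R with inducer plus a mutant. If YFP drags V down toward I, my denominator collapses. Weak mutants look fully active, and noise decides the ranking.

Nothing here requires watching the adaptor, so I am changing the order to a linker, minimal degron and HA. I will enrich with an independently expressed resistance marker, genotype single clones and time depletion by HA immunoblot.

Before making any mutants, I will compare the host with its untagged parent on the same soft gels, with and without inducer, in three or more biological replicates. Success on plastic would not be enough. With P as the untreated parent, I want 1 − V/P near zero, a clear 1 − I/V, and no inducer effect on the parent.

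A smaller tag is no guarantee. If it fails, I will relocate it.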